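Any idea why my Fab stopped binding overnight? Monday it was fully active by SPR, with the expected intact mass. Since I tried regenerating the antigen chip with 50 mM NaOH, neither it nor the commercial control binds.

The NaOH has almost certainly denatured or stripped the antigen on your chip. The commercial control failed too, so your Fab is very likely fine.

Compare the baseline before and after regeneration. A large drop suggests you removed captured antigen or a subunit, while little change suggests it is still there but unfolded. If it was captured through a tag, try reloading it. If it was covalently coupled, immobilize fresh antigen on a new flow cell, then inject the control followed by your Fab. Should both still fail, try fresh running buffer and another antigen aliquot, and check the injections.

To protect the next surface, you have a few options:

- Skip regeneration if you can. Fabs often dissociate in buffer alone, and single-cycle kinetics handles those that don't.
- Scout milder conditions with 15 to 30 second pulses, starting with 1 to 2 M magnesium chloride, then 10 mM glycine from pH 3.0 down to 2.0. Keep the gentlest that restores baseline and holds binding within about 10% over five cycles.
- If the antigen tolerates none of these, capture it fresh each cycle, or capture the Fab and flow the antigen over it, provided the antigen is monomeric.

Do the scouting on one spare flow cell, so a harsh condition can't cost you the whole chip.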